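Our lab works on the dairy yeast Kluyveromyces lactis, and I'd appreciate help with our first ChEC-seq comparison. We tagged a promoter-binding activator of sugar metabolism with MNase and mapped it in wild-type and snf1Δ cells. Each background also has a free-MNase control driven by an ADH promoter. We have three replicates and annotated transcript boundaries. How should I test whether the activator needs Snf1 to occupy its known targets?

Most people would start with fusion over free MNase, but losing Snf1 could change your control's promoter activity and hence its cutting. Equalizing read depth won't reliably fix that, and halved control signal would masquerade as doubled binding.

Blot both proteins in both backgrounds and compare the scaled control profiles. If either differs, use each gene's transcription end site as its reference, because it saw the same enzyme dose as the promoter.

Support for this is thin and comes from Saccharomyces Mediator. Check first that your gene ends are accessible, lack activator peaks, and aren't selectively altered by the deletion.

Then count signal in the strand-appropriate 500 bp before each transcription start (U) and the 500 bp centered on each end (T). Scale to counts per million, average agreeing replicates, and calculate log2(U/T). Compare genotypes across the known targets by a Wilcoxon rank-sum test.

Give free MNase the same score in its own panel, without subtracting it. It should remain low in both strains, and a shift matching the activator's rules out a binding claim. If the fusion itself becomes scarcer, reduced signal stays ambiguous, so follow up by ChIP.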